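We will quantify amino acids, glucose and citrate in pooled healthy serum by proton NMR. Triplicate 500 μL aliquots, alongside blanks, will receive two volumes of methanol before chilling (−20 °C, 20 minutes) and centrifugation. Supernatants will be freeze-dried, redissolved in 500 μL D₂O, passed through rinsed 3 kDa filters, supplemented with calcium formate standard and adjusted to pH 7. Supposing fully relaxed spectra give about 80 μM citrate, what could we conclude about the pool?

Your standard goes in after precipitation and filtration, so it cannot correct for citrate lost in those steps. A reading of 80 μM represents about 40 nmol, whereas each aliquot starts with roughly 1,200 nmol of calcium, 400 nmol of magnesium and 35 mg of protein. Citrate is highly charged, binds these metals and associates with protein. In cold 67% methanol, some is likely to go down with the pellet, even while glucose and most amino acids recover well. Losing just 20 nmol would turn an ordinary 120 μM into your 80 μM. That is a plausible loss, and neither tight triplicates nor clean blanks would expose it.

Calcium from the standard will also bind citrate, shifting and possibly broadening its peaks. This matters less, because soluble complexes still contribute to a carefully integrated, fully relaxed signal.

You could conclude that the extract contains about 80 μM and that the pool probably contains more. Although the figure is below the typical value of roughly 100–150 μM, it would not show that the pool is low in citrate. To establish the concentration, spike serum with citrate before adding methanol, compare it with a spike into finished extract, and correct for the measured recovery.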